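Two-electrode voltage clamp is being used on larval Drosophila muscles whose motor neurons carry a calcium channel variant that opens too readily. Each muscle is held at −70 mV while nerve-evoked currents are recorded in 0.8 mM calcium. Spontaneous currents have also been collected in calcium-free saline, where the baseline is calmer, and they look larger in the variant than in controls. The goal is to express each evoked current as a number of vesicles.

Under good clamp, currents add linearly. If one vesicle produces a current q and a stimulus releases m vesicles on average, the mean evoked current is I = mq.

Suppose spontaneous events contain an average of k vesicles. Their mean is kq, so the customary ratio returns m/k. At hyperexcitable terminals, k appears to exceed one, even after calcium removal or tetrodotoxin eliminates giant events. The ratio can then fall short by about 40%, and medians stay inflated too.

We therefore need events whose vesicle count is predictable. Independent, rare release follows Poisson statistics, with P(n) = exp(−λ)λ^n/n!, where λ is the mean count. The failure fraction is exp(−λ), and the fraction of successes containing one vesicle is λexp(−λ)/[1 − exp(−λ)]. At 80% failures, λ is about 0.22 and about 90% of successes are single vesicles. The procedure follows from this.

1. Measure I at working calcium.
2. Without tetrodotoxin, lower calcium until about 80% of stimuli fail. Start near 0.14 mM and titrate each genotype separately, since mutants may need 0.1 mM or less.
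3. Deliver about 500 stimuli to collect about 100 successes. Stay well above nerve threshold and count only responses at the expected latency.
4. Plot an amplitude histogram and take q as the center of the first peak above the failures. The mean of successes would include multiples.
5. Calculate λ = ln(trials/failures), which applies only at that low concentration.
6. Calculate m = I/q, using the same holding potential for both measurements. Good clamp makes a summation correction unnecessary.

The mean low-calcium current, counting failures as zero, divided by λ should approximate q. A larger value suggests that release is not independent. Lowering calcium further should add failures without moving the peak.

Evidence for multivesicular minis is indirect, so compare the peak with control minis. A match favors that explanation, whereas a persistently larger peak suggests truly larger quanta.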